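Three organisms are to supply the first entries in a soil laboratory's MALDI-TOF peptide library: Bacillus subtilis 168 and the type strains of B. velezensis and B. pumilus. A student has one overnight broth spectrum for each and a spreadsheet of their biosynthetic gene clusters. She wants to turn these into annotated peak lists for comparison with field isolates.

A spectrum records molecules present in the sample, while a cluster records only the potential to make them. The procedure follows from the steps between the two.

First, the enzymes must work. Strain 168 has surfactin genes, but its activating enzyme Sfp is defective. The B. pumilus type strain can likewise lack pumilacidin, for unknown reasons. Copying the spreadsheet would thus create fictitious peaks. Enter only compounds supported in that strain by mass, adducts, fragments and clean blanks.

Second, synthesis depends on growth conditions. Hence, sample LB, tryptic soy and glucose–glutamate cultures from about 8 to 72 hours.

Third, products distribute unevenly. Pumilacidins are chiefly cell-bound, while bacillibactin commonly turns up in the liquid. Hence, pair each supernatant with a surface extract made in 50% acetonitrile with 0.1% trifluoroacetic acid.

Finally, nonproduction, failed extraction and a mislabelled culture can look alike. Separate them with a known producer run in parallel and a protein fingerprint before entering "not detected."

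The B. velezensis type strain does make lipopeptides, and evidence is too sparse to predict which references will not. Check each, and add further isolates.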